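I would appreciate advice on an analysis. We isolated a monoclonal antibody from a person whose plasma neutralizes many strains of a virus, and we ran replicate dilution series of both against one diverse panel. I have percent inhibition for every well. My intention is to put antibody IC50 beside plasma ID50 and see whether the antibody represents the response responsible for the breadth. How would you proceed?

Some antibodies neutralize only a fraction of the particles in a virus population, even at saturation. A curve that settles at 40% shows real activity but has no IC50. If that happens on most plasma-sensitive strains, your table will point to some other specificity even when you hold the right one.

1. Begin with curve shape, since it decides the rest. Fit y = T/[1 + (m/c)^h], where y is percent inhibition, c is concentration, m is the midpoint and h is the slope. Estimate the plateau T instead of fixing it at 100. Your plan stands if the curves approach full inhibition. If several settle around 50% or lower, move the entire panel to IC20.

2. Compute IC20 = m × [20/(T − 20)]^(1/h). This means an absolute 20% reduction in infection, so beware of software that reports a fifth of each curve's own maximum. A strain is sensitive when T exceeds 20 and inhibition rises with dose, reaching 20% by your top concentration across replicates.

3. Establish background with an irrelevant antibody on the same strains at the same doses. It should produce no IC20 values. Weakly neutralizing antibodies should not become broad either. If noise carries controls over the line, set the line above their scatter, without regard to agreement with plasma. The 20% figure has limited support, so these controls are essential.

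4. Compare antibody calls with plasma calls, using a preset criterion such as ID50 above 100. Calculate Spearman's correlation of IC20 with ID50, giving resistant strains a shared least potent rank. A common specificity predicts overlapping calls and a strong inverse relationship.

5. Report maximum inhibition for each strain, and breadth at IC20, IC50 and IC80. Poor IC50 coverage alone does not overturn a match.

6. Check independently that epitope mutants resistant to the antibody are also less sensitive to plasma.

Word the conclusion carefully. An antibody that never reaches 50% cannot generate the plasma ID50 alone, though more potent lineage members might. Breadth at IC20 does not demonstrate protection.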